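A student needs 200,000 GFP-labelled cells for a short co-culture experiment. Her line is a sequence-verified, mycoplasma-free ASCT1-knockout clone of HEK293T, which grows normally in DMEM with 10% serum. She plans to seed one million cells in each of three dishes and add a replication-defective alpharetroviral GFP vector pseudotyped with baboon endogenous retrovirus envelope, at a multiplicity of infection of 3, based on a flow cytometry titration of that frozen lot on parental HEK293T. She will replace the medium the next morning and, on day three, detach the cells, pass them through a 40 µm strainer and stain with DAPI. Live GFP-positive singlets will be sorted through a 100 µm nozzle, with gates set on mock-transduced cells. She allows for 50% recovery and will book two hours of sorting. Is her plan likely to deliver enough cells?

The titre was measured on parental cells, so it predicts the yield only if the knockout remains similarly permissive. That deserves attention because ASCT1 is a receptor for the baboon endogenous retrovirus envelope. However, this envelope also uses ASCT2, which HEK293T cells express well and which an ASCT1 knockout leaves intact. Entry might fall somewhat, but it is unlikely to be abolished. Normal growth also means that poor cell division should not limit transduction.

The numbers leave considerable room for a reduced titre. A multiplicity of 3 would ideally transduce about 95% of cells. Three million seeded cells should become roughly ten million or more by day three, and 50% recovery means that only 400,000 live positive singlets are required, or about 4% of that population. Even a tenfold fall in effective titre would leave roughly a quarter of the cells positive, yielding over a million after sorting. Because the frozen lot itself was titrated, freezing losses are already included.

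Green fluorescence could also arise without true transduction. GFP protein carried in vector particles can give a weak early signal, but the medium change and several divisions should dilute it well below expression from integrated vector. Mock-transduced cells define autofluorescence, DAPI excludes dead cells, and singlet gating limits negative cells travelling with positive ones. If entry failed altogether, the sample would closely resemble the mock, rather than showing a distinct bright population. Later silencing is of little concern in a short co-culture.

Sorting capacity appears ample as well. A 100 µm nozzle suits these cells, and straining reduces clogging. At a rough rate of 2,000 events per second, ten million cells would pass in under ninety minutes, and the target should be reached long before the sample runs out.

The plan is very likely to deliver 200,000 labelled cells. The remaining risk of lower entry into this clone is well covered by the surplus, so she should go ahead as planned.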